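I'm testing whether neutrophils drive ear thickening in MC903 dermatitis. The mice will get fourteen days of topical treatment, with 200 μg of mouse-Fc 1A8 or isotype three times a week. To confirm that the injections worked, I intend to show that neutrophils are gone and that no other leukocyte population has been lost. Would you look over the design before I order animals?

Look for increases too. This antibody can remove neutrophils completely yet expand monocytes, which might conceal a thickness effect or produce one.

Count both populations per microliter of blood throughout dosing and per ear at harvest, gating without the masked Ly6G. Compare these numbers with your inflamed isotype group, using confidence intervals.

If monocytes climb, postpone conclusions and rerun with another regimen, such as rat 1A8 with its own control. It depletes less efficiently, so confirm that ear neutrophils fall substantially and monocytes hold steady. Reduced thickening under both regimens would support your hypothesis.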